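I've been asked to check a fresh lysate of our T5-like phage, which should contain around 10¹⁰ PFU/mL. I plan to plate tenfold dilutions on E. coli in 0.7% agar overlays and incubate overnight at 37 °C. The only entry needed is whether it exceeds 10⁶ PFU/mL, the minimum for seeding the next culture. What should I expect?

My count will rely on particles spreading through a fairly firm gel. Such a gel probably slows them, so that some never make a visible clearing. With this sort of phage, conventional overlays can give titers severalfold below those in 0.3% agar, and that may well happen on my plates.

Could it change my answer? A fourfold loss from 10¹⁰ leaves 2.5 × 10⁹, still thousands of times the minimum. The error also runs downward, so it couldn't make an inadequate lysate pass. Nobody needs the exact titer or the plaque widths. I expect small plaques and a comfortable pass, and I'll pour the 0.7% overlays as planned.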